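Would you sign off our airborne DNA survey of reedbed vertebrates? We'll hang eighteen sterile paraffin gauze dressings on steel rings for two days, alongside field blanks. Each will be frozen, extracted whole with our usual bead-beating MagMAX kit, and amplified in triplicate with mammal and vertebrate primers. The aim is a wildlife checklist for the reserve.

I paused at putting a coated trap straight into a general-purpose extraction. Coatings help particles stay on, but they also enter chemistry that wasn't designed for them, so a good catch can still make a poor sample.

Your paraffin probably hinders extraction or PCR. That explanation is unproven, but this pairing does recover few taxa, and your checklist would omit animals that you could have detected.

Please make two changes together: use dry sterile cotton gauze, and extract it with DNeasy Blood & Tissue. Although less sticky, cotton can then give about double what paraffin manages with any kit. Evidence is sparse, and dimensions and mounting may contribute, but don't expect that gain with MagMAX. Avoid adhesive seals too, as they amplify non-specifically. Use 7.5 cm squares, lyse for an hour without bead beating, and elute twice with 50 µL, waiting five minutes before the first spin.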